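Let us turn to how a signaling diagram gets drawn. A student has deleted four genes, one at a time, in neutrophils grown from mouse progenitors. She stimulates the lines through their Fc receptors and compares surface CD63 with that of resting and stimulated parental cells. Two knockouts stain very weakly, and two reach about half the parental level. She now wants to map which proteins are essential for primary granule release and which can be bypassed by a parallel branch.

Every arrow she draws assumes that the staining measures release. Yet CD63 also reaches the surface on other vesicles, and a cell releasing no granule enzyme above baseline can still show about half the signal. Her parallel branch might not exist. Meanwhile, a weakly staining knockout might simply start low and respond well, so her essential protein might be dispensable.

She should run every line with and without stimulus, at equal cell numbers, confirm viability, and assay the supernatants for myeloperoxidase. Percent inhibition is 100 × (1 − knockout rise / parental rise), where each rise is measured from that line's own resting value. She should average at least three independent experiments and treat CD63 the same way, also noting its fold rise.

Now she can draw. Loss of the enzyme response supports a required protein, while residual release leaves room for a bypass. Could she just rescale her old numbers? No, because the discrepancy varies with the pathway, and evidence about its size is thin. Where her readouts disagree, elastase provides a second cargo to check.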